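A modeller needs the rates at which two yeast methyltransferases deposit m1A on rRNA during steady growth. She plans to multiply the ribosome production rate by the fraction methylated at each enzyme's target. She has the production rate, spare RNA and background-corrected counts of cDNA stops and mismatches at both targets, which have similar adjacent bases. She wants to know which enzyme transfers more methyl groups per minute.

A methylated template can yield a perfectly normal read. If a fraction a of cDNAs stop and a fraction m of the remainder mismatch, the visible share is s = a + (1 − a)m. With occupancy f and detection probability p, s = fp. The rate ratio is therefore f₁/f₂ = (s₁/s₂)(p₂/p₁).

Similar neighbours do not cancel the last factor, which may be severalfold, and matching oligonucleotides need not reproduce it. The reads thus cannot rank the enzymes.

Instead, isolate each site's fragment from the spare RNA and use isotope-dilution nucleoside LC-MS to obtain f = (m1A/A) × adenosines per fragment. Multiply that by ribosome production.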